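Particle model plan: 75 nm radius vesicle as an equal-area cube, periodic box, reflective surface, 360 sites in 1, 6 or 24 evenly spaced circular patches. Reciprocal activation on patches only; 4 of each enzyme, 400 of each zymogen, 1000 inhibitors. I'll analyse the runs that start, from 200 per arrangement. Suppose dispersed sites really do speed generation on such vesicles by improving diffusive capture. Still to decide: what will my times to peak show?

With total patch area fixed, diffusive capture by isolated circular patches scales with the square root of their number. That gives roughly 1 : 2.4 : 4.9 for 1, 6 and 24 patches. Competition between neighbours will compress those ratios, and time spent on binding and catalysis will compress the timing differences further.

Could the cube's edges and corners distort this? An equal-area cube has sides of about 109 nm, and its maximum diffusive capture is only about 4% below the sphere's. Patches nearer edges are somewhat more exposed, but that is a modest adjustment beside the gain from subdivision. Molecules with a diffusion coefficient of roughly 50 μm²/s also cross a face in about 0.1 ms, readily sampling neighbouring faces. The cube should preserve the ranking.

Individual runs will scatter with only four of each enzyme, so I'll compare medians and distributions among those that start.

Times to peak should be longest with one patch, shorter with six and shortest with 24, with the larger drop probably between one and six.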